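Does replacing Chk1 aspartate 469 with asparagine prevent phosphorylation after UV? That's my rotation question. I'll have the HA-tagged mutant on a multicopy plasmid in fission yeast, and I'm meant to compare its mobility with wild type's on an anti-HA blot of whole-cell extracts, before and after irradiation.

A clear induced shift would settle it, but a missing one wouldn't. Multicopy D469G is phosphorylated without visibly shifting, even beside a shifting wild type.

If mine doesn't shift, I'll immunoprecipitate from 10 mg of extract containing phosphatase inhibitors and blot for phospho-S345 and HA. I'll include wild type and S345A, all with and without UV. Any reproducible induced band that S345A lacks counts, however faint. If mine stays blank despite comparable recovery and a strong wild-type response, I'll report only "no detectable S345 phosphorylation."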